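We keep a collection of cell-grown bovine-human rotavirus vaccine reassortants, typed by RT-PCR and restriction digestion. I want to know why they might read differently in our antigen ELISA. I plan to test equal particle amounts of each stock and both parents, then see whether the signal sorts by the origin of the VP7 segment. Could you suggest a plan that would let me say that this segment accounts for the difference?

You will need sequences from the material in the ELISA wells, and evidence that the signal follows VP7 across verified clones. Among egg-grown influenza A vaccine reassortants, nearly all have amino acid differences from their parents, and a digest assignment occasionally conceals the other parent's version of a segment. Run the same check on your rotaviruses. A digest reads only a few sites, so it could overlook a changed epitope or a second population that binds your antibody.

1. Set aside part of each preparation you assay. Sequence all eleven segments, along with those of the actual parent stocks, and note every amino acid change.
2. Examine the Sanger traces by eye at positions separating the bovine and human parents. Call a sample mixed when both bases appear at several positions in a segment.
3. Retest mixed samples using a new RNA extraction and a no-template control, so that you can recognise a handling artefact. If the mixture is still there, try plaque purification, then genotype several subclones and put each through the ELISA.
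4. Establish what a clean trace can exclude by sequencing parental mixtures of known proportions.
5. Within the ELISA's linear range, and where signals add, work out f = (observed − A)/(B − A). A is the signal of the assigned parent and B is that of the other parent. This gives the contaminating share needed to produce your reading. Set mixture aside as an explanation only if that share is clearly greater than your detection limit.
6. Include reassortants from separate derivations. Subclones of one stock carry the same founding mutations, and even separate crosses can share some, so check each sequence.

If the signal sorts with VP7 origin in the verified clones, regardless of their other changes, attribute it to that segment. If it sorts with a substitution or vanishes in unmixed subclones, investigate that explanation instead.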